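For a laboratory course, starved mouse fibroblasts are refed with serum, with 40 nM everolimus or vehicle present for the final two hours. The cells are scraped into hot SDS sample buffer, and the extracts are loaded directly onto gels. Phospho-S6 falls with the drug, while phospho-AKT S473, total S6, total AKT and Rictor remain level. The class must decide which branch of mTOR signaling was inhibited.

**1. When can brief everolimus treatment lower a Rictor band despite steady phospho-AKT?**

This can happen in mTOR immunoprecipitates, where the band depends on Rictor staying bound during extraction.

**2. Does that concern apply here?**

It does not. Whole extracts were denatured and loaded directly, so the band measures total Rictor, which should change little in two hours.

**3. How should the class analyze the blots?**

They should divide each phosphoprotein by its total protein and compare drug with vehicle. The usual conclusion holds: mTORC1 signaling was inhibited, and mTORC2 signaling to AKT was spared.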